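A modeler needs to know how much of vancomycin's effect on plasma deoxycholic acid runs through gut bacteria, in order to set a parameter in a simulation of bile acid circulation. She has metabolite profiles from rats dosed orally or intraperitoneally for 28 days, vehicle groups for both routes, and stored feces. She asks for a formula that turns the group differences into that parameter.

Use oral minus injected only after verifying that injection spared the gut. Write each log10 change from vehicle as a microbial part M plus a systemic part S:

Oral = M_oral + S_oral.

Injected = M_inj + S_inj.

Even granting equal systemic parts, which poor absorption makes doubtful, subtraction leaves M_oral − M_inj. Renal clearance does not make M_inj zero: repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid too. Subtraction could therefore understate the parameter.

Gut delivery remains inferred, so measure fecal drug and community composition. If both routes repeatedly lower several secondary bile acids, leave M_inj free and report a range.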